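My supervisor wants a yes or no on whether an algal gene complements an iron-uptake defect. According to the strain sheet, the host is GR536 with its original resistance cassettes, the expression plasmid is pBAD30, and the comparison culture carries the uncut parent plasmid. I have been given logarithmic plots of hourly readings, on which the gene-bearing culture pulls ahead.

Intact pBAD30 in cassette-bearing GR536 is what catches my eye. That pairing promotes lysis by the host's ϕ80 prophage, and disrupting the cloning site or excising the cassettes reduces it. Our gene might lead just by occupying the site.

I'll withhold my answer until I have run plasmid-free and inactive-gene cultures alongside both strains. These plots could hide an early dip, so I need ten readings an hour, linear axes and plaque assays of early supernatants. A yes requires an advantage, specific to iron shortage, over controls that do not collapse.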